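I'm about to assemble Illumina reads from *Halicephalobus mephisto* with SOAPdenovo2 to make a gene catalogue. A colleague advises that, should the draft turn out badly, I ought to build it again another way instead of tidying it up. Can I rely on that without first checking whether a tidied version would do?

Yes. When this worm's assembly shatters, it gains roughly 50% in length, chiefly as scraps under 1 kb, yet real sequence goes missing. Removing the scraps restores nothing and costs you genes, so you needn't test that option.

To recognise such a draft, compare its size at 200 bp and 1 kb cutoffs, and compare SNPs per base from mapped reads with GenomeScope's raw-read heterozygosity. If size plunges and SNPs are scarce, rebuild. Changing SOAPdenovo2's k may not help, so use Platanus 1.2.4 with starting k = 21, u = 1 and a step between 2 and 30.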